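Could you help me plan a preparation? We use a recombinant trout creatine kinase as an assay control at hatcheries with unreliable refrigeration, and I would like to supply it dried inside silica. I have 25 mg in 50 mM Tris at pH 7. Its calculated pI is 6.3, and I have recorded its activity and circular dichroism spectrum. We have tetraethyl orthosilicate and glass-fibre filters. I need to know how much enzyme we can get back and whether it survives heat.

Powder forms when silica grows around protein into particles large enough to filter. In Tris at pH 7 this works for basic proteins, but one like yours can give essentially none, probably because it attracts negatively charged silica poorly. A basic fusion partner is no dependable cure, and magnesium can create precipitate that leaves most enzyme behind.

1. Make 50 mM glycine at pH 7.4 your leading condition, since it can capture almost all the protein. Exchange an aliquot thoroughly, so that it contains no Tris or additives, and follow the pH because glycine buffers poorly here.

2. Test before committing your stock, as the evidence for glycine is slim and pI is only a guide. Prepare 1 mL reactions at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride, with matching protein-free blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50.

3. After one hour, centrifuge at 14,500 × g and wash with water. Assay both liquids. Capture is 1 − (protein mass in supernatant and wash)/(input mass).

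4. Scale up the condition that captures most. Collect on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours. Each milligram of enzyme should give roughly 2.5–3.5 mg of powder.

5. Release the enzyme for one hour, using 1 mL per milligram of powder of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. This mixture requires hydrofluoric acid precautions. Exchange the buffer afterwards. Allow for about 0.27 mg of protein per milligram of powder, and compare actual recovery with your input.

6. Hold powder and untreated solution at 37 °C for seven days, and separate portions at 95 °C for 2.5 hours. Release the coated samples, then compare everything with unstressed enzyme by SDS-PAGE, circular dichroism, light scattering and your kinase assay. Good capture alone does not show that the control is still active.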